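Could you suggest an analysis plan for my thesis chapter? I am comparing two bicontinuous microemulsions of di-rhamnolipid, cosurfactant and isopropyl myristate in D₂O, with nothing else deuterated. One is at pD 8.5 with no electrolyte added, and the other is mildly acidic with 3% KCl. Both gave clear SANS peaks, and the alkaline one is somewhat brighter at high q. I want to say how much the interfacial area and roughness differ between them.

Your brighter sample contains charged di-rhamnolipid without salt, which is just where a broad shoulder can replace the Porod region. An ordinary fit would count that intensity as additional area and reduced roughness, giving you a misleading difference.

Start with Teubner–Strey fits and base the comparison on the period d and correlation length.

Then subtract independently constrained backgrounds, fit Kq⁻⁴exp(−q²t²), and graph q⁴exp(q²t²)I versus q for each sample. Require a flat stretch beyond the peak, without cropping away any hump that survives credible adjustments to background and roughness t.

Obtain the area from S/V = πφ(1−φ)K/∫q²I dq, where φ is the oil fraction of oil plus water. Compare it with 14φ(1−φ)/d, and treat a clear excess as suspect.

A flat curve earns only apparent values, since sugar headgroups probably bias even good fits. If the alkaline curve never flattens, give no roughness and omit its area or flag it as probably high. Do not borrow the acidic sample's area. The shoulder's origin is unsettled, and identifying it would require contrast variation.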